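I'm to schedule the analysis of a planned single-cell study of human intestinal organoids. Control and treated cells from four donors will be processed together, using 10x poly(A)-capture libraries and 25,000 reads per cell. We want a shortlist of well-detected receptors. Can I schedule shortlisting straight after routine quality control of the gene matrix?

Batch confounding is the obvious worry, but both groups will be processed together.

What catches my eye is that I'll be trusting gene totals, which can conceal uneven recognition of their parts. In copy-number PCR, for instance, one mismatched primer site can silently remove a copy from the answer. The single-cell version occurs in Flex, where a gene's probes can differ over a hundredfold and one may furnish almost the whole total. Genes with weak probes can then miss a shortlist, so there I'd allow time to inspect probe means and perhaps average only the stronger probes.

That problem requires gene-specific probes, however, and our libraries capture transcripts by their poly(A) tails. There are no probe contributions to separate or filter. I'll schedule the usual cell calling, quality control and normalisation, and shortlist directly from the gene matrix.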